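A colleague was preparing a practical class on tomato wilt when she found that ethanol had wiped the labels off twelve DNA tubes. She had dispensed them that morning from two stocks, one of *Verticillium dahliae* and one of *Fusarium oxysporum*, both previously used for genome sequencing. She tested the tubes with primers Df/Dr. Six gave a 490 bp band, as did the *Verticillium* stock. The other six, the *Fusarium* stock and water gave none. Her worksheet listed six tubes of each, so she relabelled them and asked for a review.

Her labels can stand. The question to ask of any Df/Dr result is what else could have been in the tube. When the DNA comes from an unidentified culture, the candidates include *Gibellulopsis nigrescens*, which resembles *V. dahliae*, lives on some of the same crops and can yield the same 490 bp product. *V. isaacii* and *V. longisporum* A1/D1 can amplify too. A fresh isolate from a wilted plant therefore needs its ITS sequenced and placed among trusted references before it is named.

These tubes, however, were filled from two stocks whose identities were already established by sequence. None of the cross-reacting fungi was a candidate. The PCR had only to distinguish one stock from the other, and she showed on the same gel that it does. The even split also matches her worksheet, so there is no sign that a failed reaction put a tube in the wrong group.

Further sequencing would add nothing. She should use the six positive tubes as *V. dahliae* and the rest as *F. oxysporum*, and run the class as planned.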